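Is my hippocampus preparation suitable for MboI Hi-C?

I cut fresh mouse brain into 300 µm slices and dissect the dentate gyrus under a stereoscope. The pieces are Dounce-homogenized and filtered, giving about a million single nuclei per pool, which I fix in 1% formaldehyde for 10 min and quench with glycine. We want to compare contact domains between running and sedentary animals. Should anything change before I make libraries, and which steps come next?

Your preparation is suitable, and you can use ordinary in situ Hi-C. Slice thickness matters when MboI has to act inside fixed tissue that is being kept intact, as for later laser capture. There, digestion can be poor beyond about 10 µm. You release the nuclei before adding any enzyme, so the thickness of the original slice has no bearing on access. Keep the 300 µm slices, which also leave most nuclei whole.

1. Inspect and count a DAPI-stained aliquot, and match the input across pools.
2. Incubate the nuclei in cold Hi-C lysis buffer with protease inhibitors for 15 min, then pellet and wash. Save an undigested aliquot.
3. Resuspend in 0.5% SDS for 5–10 min at 62°C. Dilute, add Triton X-100 to about 1%, and incubate for 15 min at 37°C.
4. Add restriction buffer and 100 U of MboI, and digest overnight at 37°C with mixing. Inactivate for 20 min at 62°C and save a second aliquot.
5. Fill in the ends with Klenow, biotin-dATP and the other three nucleotides for about an hour at 37°C.
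6. Ligate with T4 DNA ligase for 4 h at room temperature, and save a third aliquot.
7. Treat the samples and aliquots with proteinase K, reverse the crosslinks and purify the DNA.
8. Compare the aliquots on a gel. The DNA should start large, drop to a smear after digestion, and move back up after ligation.
9. Shear to 300–500 bp, capture the junctions on streptavidin beads, add adapters and amplify with as few cycles as practical.

Process running and sedentary pools together, with independent biological replicates of each. Sequence shallowly to check valid pairs, duplicates and the intrachromosomal fraction, then sequence the good libraries more deeply for your domain comparison.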